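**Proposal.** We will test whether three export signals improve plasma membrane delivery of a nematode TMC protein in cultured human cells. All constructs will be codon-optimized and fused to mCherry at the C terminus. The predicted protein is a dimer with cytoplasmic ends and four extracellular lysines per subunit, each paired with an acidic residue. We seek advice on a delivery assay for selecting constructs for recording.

**Review.** Readers may worry about worm codon usage, but your optimization addresses it. I paused instead at how few unengaged sites the protein offers an external probe. When such sites are tied up, a target can be plentiful and still give little signal. In fly larvae, antibody misses epidermal Basigin after fixation yet finds it in living tissue, possibly through masking, though the cause is unknown.

Here, salt bridges might make the lysines unresponsive to standard surface biotinylation. A successful export signal would then be written off.

I can't say that your protein will behave so, but lysine-directed labeling badly underreports surface mouse TMC1, probably because of inaccessible lysines, while working for human TMC1. Adopt it only if a known surface-localized version of your exact construct labels well above an ER-retained one. Failing that, specify confocal colocalization with EGFP-CAAX, with blind cell selection, constant acquisition settings and Manders coefficients averaged across transfections. Confirm the best constructs by plasma membrane fractionation against the retained control, probing for an ER marker.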